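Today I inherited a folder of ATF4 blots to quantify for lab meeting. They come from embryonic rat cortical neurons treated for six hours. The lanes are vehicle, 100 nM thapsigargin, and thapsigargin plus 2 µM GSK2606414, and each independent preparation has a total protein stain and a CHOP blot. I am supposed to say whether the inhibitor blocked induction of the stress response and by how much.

Can I trust ATF4 to report this drug's action? I would hesitate with ISRIB, which can partly restore translation in these neurons while ATF4 stays high. Reports of that are inconsistent, and I would check it by measuring both outputs. But the compound here is GSK2606414. It inhibits PERK, upstream of eIF2α phosphorylation, and should strongly reduce ATF4 in neurons as well as glia. Routine densitometry will answer the question.

I will choose unsaturated exposures, subtract local background, and normalize each band to its lane's total protein. Within each preparation, I will compute (thapsigargin − thapsigargin with inhibitor)/(thapsigargin − vehicle), after confirming that thapsigargin produced a clear induction. Then I will plot the individual values with their mean and do the same for CHOP.

A value close to one, with CHOP also falling, will let me report that this branch of the stress response was blocked. A value close to zero would send me to check the dosing and the inhibitor stock. The existing blots are enough to proceed.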